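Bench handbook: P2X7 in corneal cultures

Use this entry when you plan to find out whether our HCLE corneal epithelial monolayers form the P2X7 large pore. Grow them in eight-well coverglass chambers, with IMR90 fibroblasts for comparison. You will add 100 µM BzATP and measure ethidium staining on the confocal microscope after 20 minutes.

1. Prepare separate ethidium and TO-PRO-3 wells for both lines. HCLE roughly matches fibroblasts in ethidium-positive fraction without detectably admitting the larger TO-PRO-3.
2. Include vehicle and selective antagonist wells to test P2X7 dependence.
3. Film all 20 minutes, because endpoints conceal HCLE's later onset.
4. Score attached cells only, since shedding cells take up TO-PRO-3.
5. Claim the canonical pore only with antagonist-sensitive entry of both dyes in both lines, as it should pass both. If HCLE admits ethidium alone, record that without ruling the pore in or out.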